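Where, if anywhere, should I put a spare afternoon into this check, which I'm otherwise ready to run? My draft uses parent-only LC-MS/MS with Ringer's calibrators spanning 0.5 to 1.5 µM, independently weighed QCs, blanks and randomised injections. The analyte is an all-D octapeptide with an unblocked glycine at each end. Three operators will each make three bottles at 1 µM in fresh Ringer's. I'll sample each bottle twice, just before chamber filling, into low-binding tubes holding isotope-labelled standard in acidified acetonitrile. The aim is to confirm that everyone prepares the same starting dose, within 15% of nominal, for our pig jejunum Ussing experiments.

An octapeptide at 1 µM is roughly 0.8 to 1 µg/mL, normally far above LC-MS/MS detection limits even after quenching. The acceptance window of 0.85 to 1.15 µM sits comfortably inside the calibration range, and precision of a few percent should resolve a 15% preparation error.

Could the terminal glycines make a parent-only assay misleading? Glycine is achiral, so those free ends may not share all the protection of the D residues, though results on this differ between labs. But cleavage needs an enzyme, and these samples come from fresh Ringer's before any contact with jejunum. Uncatalysed hydrolysis is negligible over the minutes or hours involved. A metabolite search would add nothing to a measurement of the intact starting dose.

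What about salt? It exceeds the peptide by more than a hundred thousandfold, so ion suppression is plausible. However, the calibrators contain the same Ringer's, and the labelled standard tracks the analyte through processing and ionisation. Independently weighed QCs would expose a calibration stock error, while blanks reveal carryover and randomisation keeps drift from masquerading as an operator difference.

Could the walls take a meaningful share? A 100 mL bottle would contain about 90 µg of peptide against roughly 100 cm² of wetted surface. Adsorption of tens of nanograms per square centimetre would remove a few percent. Any larger bottle loss would be a real shortfall in the delivered dose, which sampling just before filling is well placed to detect. After sampling, low-binding tubes, organic solvent and the standard already present cover further losses.

Is the replication proportionate? Nine bottles sampled twice give eighteen measurements, enough to show whether a discrepancy follows one sample, one bottle or one operator. That would estimate variance components only loosely, but your question is whether the preparations fall within a fairly wide tolerance.

None of these concerns earns the spare afternoon. Run the check as drafted.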